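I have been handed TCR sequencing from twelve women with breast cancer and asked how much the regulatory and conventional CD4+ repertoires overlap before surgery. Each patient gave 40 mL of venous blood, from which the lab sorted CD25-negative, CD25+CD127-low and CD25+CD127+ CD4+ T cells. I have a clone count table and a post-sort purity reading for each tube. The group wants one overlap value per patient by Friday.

First I need to decide where the CD25+CD127+ tube belongs. Inside breast tumors, cells with that phenotype can resemble activated Tregs, expressing FOXP3, CTLA4, CCR8 and LAYN, and they can share many clones with Tregs. Calling them conventional there can inflate the overlap. These cells came from venous blood, though, where they are mostly conventional memory or activated cells. The diagnosis alone gives me no reason to change the usual assignment.

I will count CD25+CD127-low cells as Tregs and combine the other two tubes as conventional cells, weighting each by its share of CD4+ cells before sorting. For each patient, I will calculate Morisita–Horn similarity as 2Σ(pq)/(Σp² + Σq²), where p and q are each clone's frequencies in the two populations.

Then I will compare the shared clones with the purity readings, since 1–3% contamination can explain a clone that dominates one tube and barely appears in another. Friday's table will give each patient's similarity, cell numbers and sort purity.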